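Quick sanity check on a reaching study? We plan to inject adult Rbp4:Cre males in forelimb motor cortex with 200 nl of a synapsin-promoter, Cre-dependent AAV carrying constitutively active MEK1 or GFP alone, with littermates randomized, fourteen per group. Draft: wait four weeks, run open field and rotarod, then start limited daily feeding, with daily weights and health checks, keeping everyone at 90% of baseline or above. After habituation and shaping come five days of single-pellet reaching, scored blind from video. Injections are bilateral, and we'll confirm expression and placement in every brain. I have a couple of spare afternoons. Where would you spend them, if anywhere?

An injection of 200 nl should transduce a patch of cortex on the order of a millimetre across, with Cre confining expression mainly to layer 5 projection neurons. Rbp4 makes me think of liver and fat, where active MEK1 could affect health and confound a food-motivated task. But any vector escaping that small injection is diluted into a body roughly a hundred thousand times its volume, and the synapsin promoter further suppresses expression outside neurons. Adult delivery also removes the concern about altered corticospinal development.

Four weeks is longer than the two to three that AAV usually needs for strong expression, so levels should be fairly stable across five days of reaching. Bilateral injections cover whichever paw each mouse prefers, and histology on every brain will identify misses. A separate expression pilot would take a month, far beyond two afternoons, largely to supply information already being collected.

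Sustained MEK activity could raise cortical excitability, so seizures are a risk. However, a few extra hours of watching would sample less than one percent of a study lasting about six weeks, and seeing nothing would tell me little. Open field and rotarod should expose gross impairment before food is limited, and daily health checks follow. For a 28 g male, the weight floor allows a loss of under 3 g, which is mild, and daily weighing is frequent enough to adjust the ration. Adult growth over that period is too small to make the baseline misleading. Mild restriction might leave some mice less eager, but shaping will reveal that, and the videos preserve the distinction between few attempts and inaccurate ones.

Fourteen per group gives about 80 percent power for a difference of 1.1 standard deviations. A subtle effect could escape, but that is a reasonable size for this task, and spare afternoons would not change it. Randomized littermates, a GFP vector and blind scoring already address the main sources of bias.

I would run the study as drafted and keep the afternoons for something else.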